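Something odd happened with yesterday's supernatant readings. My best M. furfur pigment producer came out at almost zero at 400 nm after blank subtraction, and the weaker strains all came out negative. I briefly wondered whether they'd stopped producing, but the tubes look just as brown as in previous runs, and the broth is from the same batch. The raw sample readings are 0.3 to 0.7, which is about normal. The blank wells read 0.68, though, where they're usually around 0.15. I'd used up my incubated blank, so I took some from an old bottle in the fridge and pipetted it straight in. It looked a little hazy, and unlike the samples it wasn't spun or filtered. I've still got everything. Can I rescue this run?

Yes, very probably. Your raw readings are normal, and the blank is about 0.53 too high, which explains the negatives. The haze is scattering light, either from cold precipitation of Tween or lipid, or from contamination. Condensation from the cold broth could also contribute.

1. Bring clean broth from the same batch to room temperature, then spin or filter it exactly like the samples. If the old bottle is all you have, process some of that.
2. Read it in triplicate beside the stored supernatants, using equal volumes and checking for bubbles. Read at 600 nm too, where a clear blank should be close to water.
3. If the blank is back near 0.15 and the samples match yesterday's readings, subtract it from the original values. If the samples have drifted, still use yesterday's readings.

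Haze that clears on warming was precipitate. If it persists, look under the microscope and discard the bottle if anything has grown, since filtering won't undo changes to the medium.

Failing a clean blank, subtract your historical 0.15 and flag the values as estimates, giving about 0.15 to 0.55. The strain ranking is unaffected either way. Note that the replacement wasn't incubated, because tryptophan broth can yellow with time, which matters most for weak producers. Next time, incubate a few spare blank tubes.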